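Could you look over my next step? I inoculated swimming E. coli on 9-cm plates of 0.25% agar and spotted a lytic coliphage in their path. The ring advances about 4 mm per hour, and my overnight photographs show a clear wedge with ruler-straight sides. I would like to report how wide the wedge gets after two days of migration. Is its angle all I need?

The angle will probably overpredict the clearing, because the wedge can close. Killed cells leave attractant uneaten, which draws both flanks inward. They can rejoin beyond the reach of your dish, leaving a thin infection that travels with the front. Your priority is a longer run.

1. Passage cells from the leading edge until their speed stabilizes, so faster mutants will not distort the outline.
2. Inoculate near the corner of a 24-cm plate, spot phage about 2 cm ahead, and cover with mineral oil against drying. Try several doses, since phages differ widely in how many particles they need.
3. Photograph for about 48 hours. Subtract consecutive frames to distinguish the moving front from lysis behind it.
4. Plot gap width at the front against time. Expect any closure to take on the order of a day or more.

Report the width you actually observe at two days. Describe it as steady only if it has plateaued and the infection moves as fast as the front.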